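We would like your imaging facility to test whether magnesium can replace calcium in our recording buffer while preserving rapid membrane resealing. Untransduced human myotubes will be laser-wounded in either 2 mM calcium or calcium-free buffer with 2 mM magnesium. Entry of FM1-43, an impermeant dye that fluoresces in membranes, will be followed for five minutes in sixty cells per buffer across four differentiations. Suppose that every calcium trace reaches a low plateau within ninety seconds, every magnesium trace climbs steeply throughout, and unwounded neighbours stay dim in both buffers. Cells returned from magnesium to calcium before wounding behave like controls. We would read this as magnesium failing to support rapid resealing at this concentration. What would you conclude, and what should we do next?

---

FM1-43 reports resealing provided that dye enters mainly through the wound and keeps labelling internal membranes while the wound remains open. The question is whether exchanging calcium for magnesium breaks that link.

Calcium-free buffer might make intact cells permeable, for example by opening hemichannels, or might alter dye uptake by endocytosis. Either effect should also brighten unwounded neighbours, and these stay dim. The buffer might instead cause lasting damage that leaves myotubes unable to repair, but cells returned to calcium behave like controls. A reversible effect, such as depletion of calcium stores, remains possible, although that would still be a failure of the proposed buffer to preserve resealing.

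The calcium plateau could be misleading if it reflected detector saturation, bleaching or exhaustion of binding sites. However, it is low, and the same assay gives a much larger, rising signal in magnesium. Divalent ions can affect how this cationic dye partitions into membranes, but their concentration is matched, and a modest difference in brightness would rescale a trace without turning a plateau into a steep five-minute climb. Somewhat larger wounds in magnesium are also an unlikely explanation for complete separation across sixty cells per buffer and four differentiations.

Finally, the experiment does not distinguish magnesium being inert from magnesium actively hindering repair. A buffer with neither ion could address that, but no outcome would change the choice of recording buffer. The result also agrees with established knowledge that repair proteins such as annexins and dysferlin respond to incoming calcium, while cytoplasm already contains nearly millimolar free magnesium without triggering them.

The proposed reading can therefore be accepted with high confidence. In these myotubes, 2 mM magnesium without calcium does not support rapid resealing of laser wounds over the five minutes observed. No further experiment is needed for this decision, and the recording buffer should keep its 2 mM calcium.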